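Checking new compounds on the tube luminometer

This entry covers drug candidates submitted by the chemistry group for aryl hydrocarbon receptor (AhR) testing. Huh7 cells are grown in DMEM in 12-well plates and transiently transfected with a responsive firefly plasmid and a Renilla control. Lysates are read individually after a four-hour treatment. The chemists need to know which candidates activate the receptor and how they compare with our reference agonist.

1. Prepare non-toxic, subsaturating doses in warm calcium- and magnesium-free phosphate-buffered saline (PBS). This step matters most, because DMEM alone, even stored dark, can raise reporter output a few hundredfold and conceal responses. Adding 10% fetal bovine serum is unreliable, since its suppression varies from modest to nearly total.
2. Set up triplicate vehicle, candidate and reference wells at 0.1% DMSO, with and without 10 µM CH-223191. Inhibition by this antagonist supports AhR dependence.
3. Remove the medium and rinse gently with PBS to limit carryover. Add 1 mL of treatment for four hours at 37°C.
4. Inspect the wells before lysis, because cells detach more easily without calcium.
5. Divide each firefly/Renilla ratio by the vehicle mean for that fluid, since each fluid has its own baseline.
6. Retest important candidates in pure adult human serum and name the fluid in reports. Background stays low, but rankings can invert.
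7. Compare vehicle in both fluids and DMEM across several days, because supporting evidence is limited. Accept a fluid whose signal is low, steady and barely affected by antagonist.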